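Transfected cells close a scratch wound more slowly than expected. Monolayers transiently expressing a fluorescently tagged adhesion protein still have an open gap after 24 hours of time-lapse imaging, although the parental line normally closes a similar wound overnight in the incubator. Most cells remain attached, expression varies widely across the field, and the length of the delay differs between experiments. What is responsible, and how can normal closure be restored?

The likeliest cause is the environment on the microscope, although the comparison cannot yet show that, because transfected cells on the stage are being judged against parental cells in the incubator. Cool medium, pH drift, evaporation and excitation light all slow migration without detaching cells. Next comes transfection stress, which would also vary between experiments. The third candidate is the protein itself, since too much adhesion protein can anchor cells and a tag can disrupt function.

One experiment will separate these. Prepare duplicate plates of parental cells, cells expressing the fluorescent tag alone, and cells expressing the fusion. Film one plate and leave the other in the incubator, photographing it at 0, 8, 16 and 24 hours. Match confluence, serum and scratch width, and compare edge advance in microns per hour. Include some stage wells imaged only in transmitted light.

If parental cells slow down on the stage, fix the environment. Confirm 37 degrees in the medium itself, prewarm for at least an hour, supply humidified 5% CO2, and fill spare wells with water. If only fluorescence-imaged fields lag, follow closure by phase contrast every 10 to 15 minutes and take dim fluorescence images hourly. A useful check is to look along the scratch after a run, because closure outside the illuminated field points to light damage.

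If both transfected groups lag in the incubator, halve the DNA and reagent, change the medium after four to six hours, and wound at about 48 hours, once the monolayer is confluent.

If only the fusion lags, suspect overexpression, particularly if bright cells fall behind dim neighbors in the existing movies. Dilute the plasmid three- to tenfold with empty vector. The best fallback is a stable or inducible population sorted for low expression, or an endogenous knock-in. Should the delay persist at low levels, test the untagged protein. Normal closure then means the tag needs moving, while continued slowing suggests a real effect of the protein.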